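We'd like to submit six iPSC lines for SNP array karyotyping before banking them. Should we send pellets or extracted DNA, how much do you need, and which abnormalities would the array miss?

Send extracted DNA unless your provider offers extraction. Confirm their requirements, but these amounts are typical:

1. For DNA, supply 0.5 to 1 µg per line at about 50 ng/µL, measured by Qubit, with A260/280 near 1.8.
2. For pellets, wash 1 to 2 million cells in PBS, freeze, and ship on dry ice.

The array will miss balanced translocations, inversions, point mutations (including TP53), mosaicism below roughly 10 to 20%, and copy number changes below about 100 to 500 kb, depending on platform. Pure tetraploidy can also escape detection. Add G-banding for balanced rearrangements and ploidy, which requires live, dividing cells.

Sample at the banking passage, include donor or parental DNA to identify acquired changes, and ask specifically about 20q11.21 gains, which are common and can fall below reporting thresholds.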